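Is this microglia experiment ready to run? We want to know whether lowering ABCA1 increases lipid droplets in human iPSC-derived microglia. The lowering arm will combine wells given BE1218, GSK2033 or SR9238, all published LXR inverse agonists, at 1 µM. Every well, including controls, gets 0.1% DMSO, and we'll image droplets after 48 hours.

Best answer: Solvent effects on droplets would be many people's first thought, but your DMSO is matched throughout. The weaker point is that an arm is defined by what its members are called. Compounds filed together can move a target in opposite ways, probably through different preferences for receptor partners, and combining them blurs both effects. Here, one inducer among the three could shrink the droplet difference and hide a real role for ABCA1.

A common name and skeleton don't guarantee a common direction. In astrocytoma cells, GSK2033 and SR9238 suppress the ABCA1 reporter, but BE1218 partially activates it, on limited evidence. Microglia may or may not agree, so add a step before imaging.

Titrate each ligand up to 1 µM in your microglia and medium, beside vehicle and T0901317, and measure ABCA1 transcript and viability at 48 hours. SRC1 coactivator recruitment to LXRβ is useful corroboration. Admit to the lowering arm only compounds that fall below vehicle by more than replicate error, and analyse any inducer separately.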